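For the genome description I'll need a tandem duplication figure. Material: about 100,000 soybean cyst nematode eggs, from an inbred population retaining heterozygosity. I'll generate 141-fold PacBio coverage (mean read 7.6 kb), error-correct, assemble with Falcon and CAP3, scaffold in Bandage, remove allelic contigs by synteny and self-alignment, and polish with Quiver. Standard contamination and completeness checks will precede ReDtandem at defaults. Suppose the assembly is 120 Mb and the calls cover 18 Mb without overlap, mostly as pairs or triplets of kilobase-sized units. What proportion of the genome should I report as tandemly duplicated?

Report about 15% of the assembled genome as tandemly duplicated, which is 18 Mb out of 120 Mb. The calls do not overlap, so no bases are counted twice.

With pooled eggs from a population that retains heterozygosity, I should consider whether the assembler could have placed two alleles side by side, or misjoined reads, and so created apparent duplications. To change the figure materially, this would have to affect megabases of sequence, since each percentage point is 1.2 Mb. That would mean hundreds of false arrays or more at these unit sizes.

The data make that unlikely. A pair or triplet of kilobase-sized units is typically shorter than, or comparable to, the 7.6 kb mean read, and many reads will be considerably longer. At 141-fold coverage, most such arrays will be crossed by many individual reads anchored in the flanking sequence on both sides, so their copy number is largely read directly from single molecules. Occasional chimeric reads lack support from other reads and are mostly trimmed or discarded during error correction. Divergent alleles usually emerge as separate contigs, which the synteny and self-alignment step removes before duplications are called. A few errors may remain at contig joins or in the longest arrays, but the calls are dominated by short arrays that these reads resolve well.

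The contamination and completeness checks support using 120 Mb as the denominator. I will name the software and settings, because they define what counts as a duplication, and round to a whole percentage.

The genome description can read: "Tandem duplications identified with ReDtandem at default settings span 18 Mb, approximately 15% of the 120 Mb assembly, and consist mostly of two or three copies of kilobase-sized units."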